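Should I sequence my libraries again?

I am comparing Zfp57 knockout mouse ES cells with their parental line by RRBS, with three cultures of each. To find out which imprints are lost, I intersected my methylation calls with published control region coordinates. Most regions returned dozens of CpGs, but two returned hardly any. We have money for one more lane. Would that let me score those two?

You may already have the reads you need. RRBS covers small patches, and published coordinates are approximate. A deeply sequenced patch can sit between two entries for one locus, or just past an edge, and vanish in the intersection.

Go back to the unfiltered calls and test genome-wide, requiring 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01. Then plot both loci with their gaps and 1–2 kb on either side, showing nonsignificant CpGs too.

Look for roughly half methylation in the parent and severe loss in the knockout. Join entries if the sites between them behave this way, and move an edge to the last CpG of an adjoining run that does so across replicates. Blanket padding would risk mixing in nonimprinted DNA.

With those boundaries fixed, average 100 × methylated/total reads over all CpGs adequately covered in every sample. Report scores and site counts before and after. Edges chosen this way can exaggerate loss, so check important changes in another clone. Call a locus unassessable only if its gaps and flanks also lack usable data.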